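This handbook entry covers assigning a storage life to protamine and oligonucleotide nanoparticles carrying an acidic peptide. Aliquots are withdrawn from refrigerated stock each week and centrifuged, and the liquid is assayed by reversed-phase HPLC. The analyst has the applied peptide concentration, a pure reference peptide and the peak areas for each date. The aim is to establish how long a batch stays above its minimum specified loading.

Each area comes from unbound peptide injected along with whatever protamine the particles left in solution. Where protamine is low, as in pure standards, peptide can be retained and surface in the next injection, sometimes despite stronger gradients. Loading then reads low, and a sound batch may be retired early.

1. Separate the particles completely, because adding protamine beforehand could shift binding.
2. Prepare four or more standard levels in independent duplicates to expose preparation errors.
3. Pipette 10 µL of 1.5 mg/mL protamine into 190 µL of every standard and supernatant. This essential step supplies at least 75 µg/mL, whatever the sample's age.
4. Check clarity and peak separation, since turbidity or coelution invalidates the assay.
5. Follow the highest spiked standard with a protamine-only blank, and test that areas stay level up to the greatest expected protamine content. Evidence for this amount is slim, so increase it if peptide carries over or areas climb.
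6. Calibrate on pre-spike concentrations to cancel the dilution, and compute loading (%) as 100 × (1 − free / applied). Base storage life on the last date before loading falls below specification.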